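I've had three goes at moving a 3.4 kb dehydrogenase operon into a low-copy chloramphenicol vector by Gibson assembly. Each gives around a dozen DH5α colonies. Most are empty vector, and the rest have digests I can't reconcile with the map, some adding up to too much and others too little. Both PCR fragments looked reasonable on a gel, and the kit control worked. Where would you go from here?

I suspect the operon is toxic, leaving you only empty and rearranged survivors. Misassembly is the runner-up.

1. Get whole-plasmid sequences for three or four odd clones. Insertion elements or varied deletions within the operon suggest toxicity, whereas wrong joins or stray PCR products suggest assembly trouble. In pSU-type vectors, an extra 1.3 kb just upstream of cat suggests host IS10, probably selected for stronger resistance. If you find it, use about 10 µg/mL chloramphenicol, checking that this stops untransformed DH5α.
2. Meanwhile, PCR across both junctions in the assembly mix. If both form, transform again at 30 °C, with glucose if it represses your promoter, and pick the small colonies appearing on day two.
3. Reduce background by DpnI treating and gel purifying the vector, and include a vector-only control.
4. If the joins are wrong, redesign unique 30 to 40 bp overlaps.

Try a promoterless version alongside. If only that clones readily, switch to a tightly repressed promoter or a single-copy vector.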